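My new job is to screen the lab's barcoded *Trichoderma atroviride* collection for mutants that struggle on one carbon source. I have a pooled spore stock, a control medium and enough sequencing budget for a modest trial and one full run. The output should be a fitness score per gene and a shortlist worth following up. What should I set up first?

My instinct is to use flasks, as I would for bacteria. But liquid mycelium of this fungus yields scores against the starting pool that scarcely repeat, with R about 0.1, whereas conidia newly formed on agar yield about 0.6. That makes format the thing to spend my trial on.

I shouldn't assume that plates win, though. The mechanism hasn't been demonstrated, and my shortlist depends on test medium versus control, where their margin may be smaller.

I need twelve cultures, covering two media and two formats in triplicate. They will all come from the same stock, with one preparation method for the starting samples. Flasks get 48 hours. Plates get 84 hours at 28 °C, and I must see sporulation on both media to collect new conidia. I will compare test-versus-control scores for replicate correlation, scatter and depletion of mutants I already expect to fail.

If both look equally sound, I will save 36 hours and use flasks. If agar is still the obvious winner, my full run goes spore to spore.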